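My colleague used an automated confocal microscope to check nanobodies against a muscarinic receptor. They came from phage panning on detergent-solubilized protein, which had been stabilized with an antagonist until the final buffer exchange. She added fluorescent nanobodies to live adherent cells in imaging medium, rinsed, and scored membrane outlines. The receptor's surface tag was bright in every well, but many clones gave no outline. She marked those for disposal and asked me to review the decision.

Nanobodies selected on supposedly empty receptor can need a bound drug to grip its outer face, often the drug removed during purification. Her drug-free images would miss them, so disposal is premature.

She should image every clone again with vehicle, the purification antagonist itself, an agonist, and at least two structurally different antagonists. An analog is no substitute, since one changed group can abolish binding. Each drug must stay saturating, usually at 5 µM, during rinsing and imaging, including in receptor-negative wells. Clones that never outline cells remain unassigned until tested after permeabilization.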